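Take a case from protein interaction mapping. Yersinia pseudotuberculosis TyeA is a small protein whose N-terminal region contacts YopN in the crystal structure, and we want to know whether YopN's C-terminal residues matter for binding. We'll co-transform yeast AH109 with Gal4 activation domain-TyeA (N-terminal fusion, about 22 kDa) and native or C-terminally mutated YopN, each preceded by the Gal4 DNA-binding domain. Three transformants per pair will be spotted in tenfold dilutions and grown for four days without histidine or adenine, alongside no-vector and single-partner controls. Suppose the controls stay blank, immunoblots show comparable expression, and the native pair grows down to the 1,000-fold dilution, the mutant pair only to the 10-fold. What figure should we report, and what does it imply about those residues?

Your signal begins with two fusion proteins being made, and the blots make a shortage of mutant protein unlikely. Both must then fold and enter the nucleus. A blot also counts misfolded or cytoplasmic protein, but a small terminal change is unlikely to redirect a fusion carrying the same nuclear localisation signal.

Next they must bind. The activation domain could crowd TyeA's N-terminal contact surface, but it would have to interfere severely to hide the interaction, and the native pair grows well. The same TyeA fusion serves both pairs, so an obstruction selective for the mutant is unlikely too.

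Binding then becomes transcription, enzyme, histidine or adenine, and finally visible growth. This is where proportionality is lost. Reporter output beyond a cell's needs adds no growth, while output just below them leaves microcolonies that go unscored. Dilution changes the number of cells deposited, leaving the binding within each cell unchanged. A modest affinity loss near the growth threshold could therefore shift the endpoint by two steps, as could a much larger loss. Dense spots can also grow slightly on carried-over nutrients, but your blank controls argue against that explanation.

Report the endpoints, 1,000-fold for native and 10-fold for mutant, as a roughly 100-fold difference in reporter-dependent growth, resolved only in tenfold steps and assuming equal growth on plasmid-selection plates. The residues contribute substantially to the interaction, although this mutant retains some binding. A fold change in affinity would require a direct measurement with purified proteins, such as calorimetry.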